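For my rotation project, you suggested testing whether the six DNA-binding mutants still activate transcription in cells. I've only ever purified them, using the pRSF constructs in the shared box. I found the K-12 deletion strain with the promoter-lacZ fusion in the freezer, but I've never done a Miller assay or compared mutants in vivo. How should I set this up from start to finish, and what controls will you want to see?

Try your pRSF constructs directly, checking antibiotic compatibility and that the strain lacks native lacZ, which IPTG would induce. Even without DE3, high-copy T7lac plasmids can give enough IPTG-adjustable expression for a regulator, possibly through host polymerase. This isn't guaranteed, so first blot wild type at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. Even uninduced levels may exceed native. If protein is undetectable or unresponsive, or you need native levels, subclone into pBAD and titrate arabinose (0.002 to 0.2%).

Grow three colonies each overnight, dilute 1:100 with inducer and harvest near OD600 0.5. Choose doses that equalize protein levels, staying below reporter saturation.

Permeabilize 0.1 mL culture in 0.9 mL Z buffer with SDS and chloroform. Add 0.2 mL ONPG (4 mg/mL) at 28 °C, stop with 0.5 mL 1 M sodium carbonate when yellow, and spin. Miller units are 1000 × A420/(minutes × mL culture × OD600).

I'll want wild type, empty vector at each dose, a cell-free blank, three independent days and a Western, because an unstable mutant also looks inactive.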